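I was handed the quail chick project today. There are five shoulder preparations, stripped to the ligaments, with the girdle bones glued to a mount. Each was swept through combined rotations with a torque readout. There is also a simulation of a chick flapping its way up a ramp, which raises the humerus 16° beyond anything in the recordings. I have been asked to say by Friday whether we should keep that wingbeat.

What catches my eye is that these joints are largely cartilage. Whoever tested them probably stopped early to avoid a tear, and the glue may have immobilised bones that normally shift. With only five birds as well, I cannot treat the recordings as a ceiling. Everyday movement can run some 20° past such measurements despite matched axes and torque monitoring. Support for that number is limited and does not come from chicks, so I need my own checks.

I will start by tabulating each bird's limits, noting the other two rotations at each. I want endpoints as well as excursions, since a range can slide without growing.

Next I will see how densely high elevation was sampled, and at what torque the sweeps ended. If we have usable material, I will load it further and drop any trial with slackening or tearing.

Then I need a proper distance. With the disputed pose as rotation matrix A, I will take the smallest arccos((trace(AᵀB) − 1)/2) over all recorded poses B.

For scale, I will hold out each bird and see how far it passes the other four. Differences of tens of degrees would not surprise me. Even with unbiased testing, a sixth bird has a one in six chance of setting a new maximum. If all five were pushed too gently, though, this exercise will not tell me.

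What matters most is getting biplanar X-ray poses from live chicks on a ramp and comparing the entire wingbeat. I will request those now, and rerun the model with original and relaxed limits so that I can report both.

I will abandon the wingbeat if bones intersect, the joint separates, or the gap dwarfs plausible variation. If the gap resembles the differences between birds, Friday's note will give its size and say that the wingbeat remains possible, pending live recordings.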